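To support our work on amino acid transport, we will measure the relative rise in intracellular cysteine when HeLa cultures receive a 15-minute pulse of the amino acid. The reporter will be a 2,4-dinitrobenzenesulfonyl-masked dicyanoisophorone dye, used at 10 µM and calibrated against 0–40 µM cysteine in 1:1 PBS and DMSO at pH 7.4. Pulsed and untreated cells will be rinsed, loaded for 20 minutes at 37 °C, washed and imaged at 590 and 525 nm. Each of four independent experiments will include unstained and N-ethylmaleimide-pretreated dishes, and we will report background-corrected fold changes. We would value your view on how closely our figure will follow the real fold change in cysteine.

The main question is what removes the masking group inside a HeLa cell. Dinitrobenzenesulfonyl groups are cleaved by thiolate attack, which is not specific to cysteine. Cysteine can react faster than glutathione because it is smaller and its thiol is somewhat more acidic, but glutathione is present at several millimolar, against roughly tens to a couple of hundred micromolar cysteine. For cysteine to supply even 90% of the resting signal, the dye would need a preference of several hundredfold or more. That is unlikely for this chemistry, and glutathione S-transferases can accelerate the competing reaction.

Your controls would not reveal this. N-ethylmaleimide blocks both thiols, so the signal would disappear whichever was responsible, and unstained dishes only correct for autofluorescence. A cysteine-only calibration in 50% DMSO contains neither the competitor nor the enzymes. As a rough illustration, if cysteine supplies 10% of the resting signal, a true fivefold rise would read as 1.4-fold. If glutathione unmasks most of the dye within 20 minutes, you could see almost no change, and taking a wavelength ratio would not restore it.

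Timing pushes in the same direction. During rinsing and loading, the extra cysteine is being exported, oxidised and incorporated into glutathione and protein. The dye reacts irreversibly, so it integrates over a declining excess and misses the level at the end of the pulse.

I would expect your figure to substantially underestimate the real fold change, perhaps showing only a small rise, and it is best described as a change in thiol reactivity. For the transport work, rinse rapidly in the cold at the end of the pulse, extract with N-ethylmaleimide to trap the thiols, and measure the cysteine and glutathione adducts by LC-MS with labelled standards. If you want to retain the imaging, first compare the dye's time course in about 5 mM glutathione with and without added cysteine, in mostly aqueous buffer, and then validate it against the extracts.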